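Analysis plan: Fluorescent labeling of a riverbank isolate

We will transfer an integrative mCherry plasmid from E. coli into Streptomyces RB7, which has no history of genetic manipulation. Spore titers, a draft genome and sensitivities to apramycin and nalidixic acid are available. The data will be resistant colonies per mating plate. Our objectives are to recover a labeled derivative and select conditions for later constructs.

The primary comparison will be mating medium. Casein starch agar and soy flour mannitol agar, both with 10 mM MgCl₂, will run concurrently from the outset. The customary soy medium can support growth without yielding exconjugants, so using it alone could wrongly mark RB7 as intractable. Because the generality of this effect is uncertain, no winner is assumed.

Donor is the secondary factor. Each agar will receive ET12567/pUZ8002 and methylating S17-1 matings, since the latter can be more than tenfold better in permissive recipients. Each combination will use 10⁷ and 10⁸ spores with 10⁸ donors. Plasmid-free donor controls must give no resistant colonies on either medium.

Final counts will be taken no earlier than day ten. Shiny, nonsporulating colonies will remain candidates pending selective restreaking without added magnesium or calcium, which can reversibly cause that appearance.

We will report counts and frequency, defined as exconjugants per recipient colony-forming unit. Counts will govern the choice, because smaller inocula can raise frequency while supplying fewer clones. Acceptance requires both junction amplicons, loss of the empty attachment site and fluorescence above wild-type background.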